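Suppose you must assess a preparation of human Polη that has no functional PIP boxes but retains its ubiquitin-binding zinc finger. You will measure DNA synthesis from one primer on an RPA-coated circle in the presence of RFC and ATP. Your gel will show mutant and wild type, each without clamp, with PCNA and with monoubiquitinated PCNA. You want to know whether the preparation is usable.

1. What should a good mutant preparation do?

It should synthesize less DNA with either clamp than in its own no-clamp lane. Expecting no change would lead you to reject good enzyme.

2. Why does ubiquitin fail to stimulate it?

The zinc finger needs at least one PIP box for net stimulation. Why synthesis drops below baseline remains unsettled.

3. How do you decide?

Confirm that wild type is stimulated and that the mutant's basal activity matches a reference. If both hold, keep the preparation, because the decrease is expected.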